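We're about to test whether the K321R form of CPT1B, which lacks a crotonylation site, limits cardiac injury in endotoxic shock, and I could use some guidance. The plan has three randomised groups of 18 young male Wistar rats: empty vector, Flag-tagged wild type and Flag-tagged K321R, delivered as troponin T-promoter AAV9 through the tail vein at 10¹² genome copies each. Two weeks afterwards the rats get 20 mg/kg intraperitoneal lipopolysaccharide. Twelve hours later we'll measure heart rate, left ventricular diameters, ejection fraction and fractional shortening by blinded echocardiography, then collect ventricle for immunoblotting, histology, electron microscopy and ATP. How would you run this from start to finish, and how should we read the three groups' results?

The decisive comparison is K321R against wild type, because both add CPT1B. Two weeks is early for AAV9, whose expression usually keeps rising for another week or two, but it should be under way, and both constructs share the capsid, promoter and timing. That could modestly shrink an effect without creating one, so the schedule is reasonable.

Titre the vectors together, code the injections and record baseline echocardiograms just before lipopolysaccharide. Use one endotoxin lot, balance groups across days, and stagger dosing so that every scan falls at 12 hours. This is a severe challenge, so standardise warming and fluids, set humane endpoints and report deaths by group. Scan under consistent light anaesthesia, with ejection fraction as the primary outcome, interpreted alongside heart rate and diameters.

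Freeze ventricle immediately for ATP and blots, and fix matched regions in formalin and glutaraldehyde. Measure Flag and total CPT1B, and probe Flag immunoprecipitates for crotonyl-lysine. Score images blind and compare groups by ANOVA with planned contrasts, counting each rat once.

Wild type against empty vector tells you what extra CPT1B does. If both constructs help equally, the benefit comes from overexpression, and if all three groups match, you have detected no protection at the expression achieved. If K321R preserves contraction, ATP and mitochondrial structure better than both other groups, conclude that the substitution limits endotoxic cardiac injury, consistent with a harmful role for K321 crotonylation.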